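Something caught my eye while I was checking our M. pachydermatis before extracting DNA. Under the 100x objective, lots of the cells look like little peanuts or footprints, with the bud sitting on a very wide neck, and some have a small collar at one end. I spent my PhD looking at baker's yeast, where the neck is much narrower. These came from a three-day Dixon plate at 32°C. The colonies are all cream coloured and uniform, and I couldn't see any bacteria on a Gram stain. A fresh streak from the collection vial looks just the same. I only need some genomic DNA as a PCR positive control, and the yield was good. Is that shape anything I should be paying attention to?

No, that is just how M. pachydermatis should look. It buds repeatedly from one pole on a broad base, giving the peanut or footprint outline, and the little collar is the collarette, a scar left by earlier buds. Baker's yeast uses a new site for each bud and has a much narrower neck, hence the contrast.

Uniform cream colonies, a clean Gram stain and a matching fresh streak all fit a healthy, pure culture, so go ahead and use the DNA. About 1 to 10 ng per reaction is plenty for a positive control, and freezing small aliquots at -20°C will spare the stock repeated thawing.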